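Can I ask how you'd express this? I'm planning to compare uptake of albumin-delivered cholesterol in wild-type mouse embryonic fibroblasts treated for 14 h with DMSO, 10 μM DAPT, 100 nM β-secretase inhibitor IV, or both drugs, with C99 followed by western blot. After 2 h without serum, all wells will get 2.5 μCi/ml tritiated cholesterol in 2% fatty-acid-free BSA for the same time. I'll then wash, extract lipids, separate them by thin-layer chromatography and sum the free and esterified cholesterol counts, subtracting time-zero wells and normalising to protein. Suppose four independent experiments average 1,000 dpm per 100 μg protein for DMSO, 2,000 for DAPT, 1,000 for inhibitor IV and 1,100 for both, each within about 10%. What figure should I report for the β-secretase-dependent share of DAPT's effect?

I'd report about 90%. DAPT adds 1,000 dpm per 100 μg protein over DMSO, but only 100 over inhibitor IV alone, so blocking β-secretase removes 900 of the 1,000.

Could supplying the labelled cholesterol itself create that difference? At a typical specific activity of roughly 50 Ci/mmol, you're adding about 50 nM, a tracer amount that is small beside the cholesterol already in the cells. Every well also gets the same label, BSA and serum starvation for the same time, so the differences between wells come from the drugs. Inhibitor IV alone leaves uptake unchanged, which means the reversal isn't a general suppression of uptake either.

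With about 10% variation in each value, 1,100 isn't clearly different from baseline, so the data are also compatible with complete reversal. Calculate the share within each of the four experiments to get its spread, and write that DAPT doubled uptake of albumin-delivered cholesterol, with about 90% of the increase depending on β-secretase activity.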